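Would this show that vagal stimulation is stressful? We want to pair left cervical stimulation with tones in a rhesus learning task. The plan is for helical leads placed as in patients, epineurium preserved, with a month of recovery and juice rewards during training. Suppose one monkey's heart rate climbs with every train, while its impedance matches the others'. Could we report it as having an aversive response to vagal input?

Best answer: You would be explaining a difference between individuals while assuming that identical surgery gave them identical treatment. When anatomy varies under an unopened covering, the same device can engage different structures in different subjects. A difference in wiring then looks like a difference in temperament.

Unlike the human arrangement, the rhesus sympathetic trunk usually travels next to the vagus, and in a sizeable minority they merge. Your lead could contain both, with perfectly ordinary impedance. That may accelerate a heart which the vagus alone would slightly slow, although direct evidence is sparse. Discomfort remains possible, and you should stop at any sign of it, but tachycardia alone wouldn't establish aversion.

Deal with this at implantation. Follow the trunk under magnification along about 3 cm, because it can join partway. Free it from the vagus, delicately opening shared epineurium if necessary, and check that no coil encloses it.

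While the monkey is still under propofol and breathing spontaneously, deliver 30-second trains at 30 Hz and 100 µs per phase. Brief task bursts won't do, since respiratory slowing takes about 15 seconds to begin. Expect breathing to fall by more than 20% at around 1 mA, with heart rate barely moving. If it climbs, suspect sympathetic capture and reposition the lead before closing.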